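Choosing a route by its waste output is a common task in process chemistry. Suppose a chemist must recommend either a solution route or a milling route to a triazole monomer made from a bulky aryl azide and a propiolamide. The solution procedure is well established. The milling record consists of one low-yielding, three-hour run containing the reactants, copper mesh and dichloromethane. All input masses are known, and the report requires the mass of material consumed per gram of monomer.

An immediate calculation could make milling look several times more wasteful than it need be. Process mass intensity is total input mass divided by isolated product mass, so a yield five times too low inflates it about fivefold.

The yield must therefore be established first. Although the copper is already metallic, sodium ascorbate can make mesh considerably more effective, and hindered partners may need 6–8 h even then. The additive weighs little beside the mesh and solvents.

Verify the azide's stability to heat and impact, and remove residual sodium azide. Repeat the milling near 0.025 mmol at 30 Hz, both with 1.0 equivalent of sodium ascorbate and without it. Follow conversion by quantitative NMR at 3, 6 and 8 h, extending the run while product accumulates. Isolate the monomer from the better conditions and calculate the ratio, counting ascorbate, copper and purification materials.

Experience with this effect is confined to a few milligram-scale reactions, which is why the paired control matters. Any figure for a larger batch requires gradual, shielded scale-up and a fresh time course.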